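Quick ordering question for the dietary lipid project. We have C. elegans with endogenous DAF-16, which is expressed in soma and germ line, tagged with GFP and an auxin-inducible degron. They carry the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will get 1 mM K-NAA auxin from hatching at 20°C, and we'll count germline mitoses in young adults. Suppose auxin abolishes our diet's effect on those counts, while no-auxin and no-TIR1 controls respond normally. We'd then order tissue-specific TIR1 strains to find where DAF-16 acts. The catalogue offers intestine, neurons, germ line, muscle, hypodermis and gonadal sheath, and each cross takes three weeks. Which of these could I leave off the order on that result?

The tempting cut is the germ line, since we would have lost the diet response using a driver described as somatic. That reasoning needs TIR1 to be inactive in germ cells, so we should ask what supports the label. It rests mainly on where the transgene is visibly expressed and where targets are efficiently cleared. That is enough for someone who wants somatic depletion, but we would be using it to prove that a tissue was spared.

Does the construct guarantee that? The eft-3 promoter belongs to a translation elongation factor and can work in germ cells, which is why it is used to drive Cas9 for heritable editing. The unc-54 3′ UTR and transgene silencing tend to keep germline expression low, but neither is an absolute barrier. TIR1 acts catalytically, so an amount too small to see could still deplete a modestly abundant transcription factor, though some labs see germline depletion with this driver and others don't. We are also giving it all of larval development to do so, and our germline DAF-16 carries the degron.

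Our controls don't settle this. The no-auxin worms show that the tag and basal degradation leave the response intact, and the no-TIR1 worms clear K-NAA itself. Both would look the same whether the relevant depletion happened in soma or germ cells. Seeing residual germline GFP would be only partly reassuring, because a faint signal could conceal a meaningful loss.

Nor can we drop a somatic tissue. Intestine, neurons, muscle and hypodermis could each signal to the gonad, the sheath touches it directly, and broad depletion doesn't distinguish among them. Meanwhile, one more cross in parallel costs little, whereas adding it later costs three weeks.

We should leave none off, and order all six, including the germ line, to cross in parallel. A somatic site is the likelier explanation, but germline activity of this driver is a real, though unproven, risk that this result would not exclude.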